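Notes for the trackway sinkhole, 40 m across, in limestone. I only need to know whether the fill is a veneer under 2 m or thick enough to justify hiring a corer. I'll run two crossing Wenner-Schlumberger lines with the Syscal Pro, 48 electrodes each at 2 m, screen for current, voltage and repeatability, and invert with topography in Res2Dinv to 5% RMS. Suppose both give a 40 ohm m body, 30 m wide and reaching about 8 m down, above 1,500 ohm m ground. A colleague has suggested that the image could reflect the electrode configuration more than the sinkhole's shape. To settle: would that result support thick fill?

Closely spaced electrodes sample shallow ground, and wider spacings sample deeper. With 2 m spacing, the shortest readings centre on roughly 1 m depth, and a 94 m line reaches roughly 15 to 18 m beneath its middle. Both a veneer and an 8 m fill are within range, and moist, clayey sediment contrasts strongly with limestone.

Could the configuration turn one into the other? The array and smooth inversion do round off edges and blur the base, perhaps by a couple of metres. However, a 2 m veneer would need a resistivity of about 10 ohm m to conduct as well as 8 m at 40 ohm m. The shortest spacings would then read roughly 15 ohm m instead of 40, a difference far too large to hide in a 5% fit. The body also spans about 15 electrode intervals on each of two crossing lines, so many readings constrain it.

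Yes, that result would support fill well over 2 m thick. Hire the corer, core near the crossing, and bring rods for somewhat more than 8 m.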